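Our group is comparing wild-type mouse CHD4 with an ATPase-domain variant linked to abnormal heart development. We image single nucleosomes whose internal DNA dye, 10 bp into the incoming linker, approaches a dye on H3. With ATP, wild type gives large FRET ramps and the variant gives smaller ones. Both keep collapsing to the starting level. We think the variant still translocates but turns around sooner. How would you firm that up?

Your variant might not translocate at all. Binding alone can generate ramps of roughly half size that collapse equally often. Even the wild-type collapses could be failed attempts, caused by the dye resisting entry into the core. That effect is documented for only one remodeller and label site, with mixed findings elsewhere, so check it for CHD4.

Begin with native gels. Give each protein your imaging substrate and unlabelled and exit-labelled equivalents, with the same linkers and conditions. Note product positions and divide product intensity by total nucleosome intensity. A deficit confined to the imaging substrate implicates the dye, while the unlabelled lanes show whether the variant slides.

Next, record nucleosomes alone, then each protein with no nucleotide, a non-hydrolysable analogue or ATP. Compare peaks and collapse frequencies in one octamer labelling class, omitting blinking and bleaching. Variant ramps that match its controls provide no evidence of motor activity.

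If the dye interferes, drop the claim about turning around, and compare productive steps using an exit label and a long entry linker.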